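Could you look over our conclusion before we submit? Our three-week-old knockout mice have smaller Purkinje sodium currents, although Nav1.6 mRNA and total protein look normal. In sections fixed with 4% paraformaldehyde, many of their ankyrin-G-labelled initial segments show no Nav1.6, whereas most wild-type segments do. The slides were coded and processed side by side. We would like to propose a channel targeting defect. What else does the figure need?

It needs a fresh stain before you propose mistargeting, or even less channel at the segment. A deficit like yours can disappear with glyoxal and a stronger antibody, leaving almost every segment positive in both genotypes. Coding and parallel processing cannot reveal channel that is harder to detect in one group.

Flush new littermates with PBS and perfuse with pH 5.0 fixative containing 3% glyoxal, 0.75% acetic acid and 20% ethanol. Give the brains one night each in fixative, 10% sucrose and 30% sucrose, then cut 20 µm frozen sections. Optimise the antibody on wild types first. Labelling "most" segments is insufficient, as nearly all should stain.

Switch your landmark to Kv1.2, which outlines the pinceau around each Purkinje initial segment and avoids the ankyrin-G clutter of the granule layer. Provided the knockouts have pinceaux too, compare the percentage of these segments containing Nav1.6, mouse by mouse.

If the gap closes, you won't know whether fixative or antibody was responsible without varying them separately. Your recordings would still stand, because positive staining does not guarantee normal current.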